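A detergent control for extracellular vesicle (EV) uptake can light up cells much as untreated EVs do. When ultracentrifuged 231-Br breast cancer EVs are treated with 1% Triton X-100 for five minutes at 37 °C, then labeled with the dye CFSE and cleaned by size exclusion, they still give EV-like puncta on rat cortical cultures, with no clear drop in cell-associated fluorescence. This happens even while dye-only and unconditioned-medium controls stay low.

Be alert whenever you count on brief detergent treatment and a column to make a blank. Subtracting that blank could erase your signal, and skipping the control leaves you calling the puncta vesicles without having shown it. The cause is unknown: vesicles may survive the detergent, or the dye may label protein aggregates that were co-isolated or formed during lysis. Assay variability could also hide a partial loss.

1. Split one preparation into mock-treated and detergent-treated halves. Label and purify both identically, and dose equal eluate volumes.

2. Include buffer, dye-only and identically processed unconditioned-medium controls. These controls address autofluorescence, dye carryover and serum particles. They do not show that the signal comes from vesicles.

3. Before treating the detergent sample as a blank, check that the labeled particles are gone. Compare the two eluates by particle counting, fluorescence and electron microscopy, then image both on cells in replicate wells beside the dye-only control.

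4. If the signal persists, first try more detergent per particle and a treatment longer than five minutes. This is not a proven fix, so repeat the check.

This behavior is known for one EV source, with detergent added before labeling. Other ultracentrifuged, CFSE-labeled preparations may share it, so run the check on yours, and again when you change the purification, label or order of treatment. Persistent signal does not disprove EV uptake, but it leaves the source of the fluorescence unsettled. Use the detergent sample as a blank only if its signal falls to the dye-only level. Otherwise, report "cell-associated CFSE-labeled material" rather than EV uptake until you have identified its source.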